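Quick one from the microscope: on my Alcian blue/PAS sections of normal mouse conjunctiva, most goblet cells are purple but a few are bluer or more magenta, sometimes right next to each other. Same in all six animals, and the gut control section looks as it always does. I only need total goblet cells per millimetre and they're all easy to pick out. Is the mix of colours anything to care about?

No, that mix is normal, and you can go ahead and count. Alcian blue stains acidic mucins blue and PAS stains neutral mucins magenta, so cells containing both come out purple. The balance varies from cell to cell, even between neighbours. With the same pattern in all six animals and your usual result in the gut control, there is no reason to suspect the stain.

For total goblet cells per millimetre, count blue, purple and magenta cells alike. Keep one rule for partial profiles, and measure length along the basement membrane, following the folds. Sample the same region in every animal, since density varies considerably between the fornix and the bulbar and palpebral conjunctiva. Averaging three or so sections per eye, at least 30 to 50 µm apart, will smooth out the natural clustering without counting the same cells twice.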